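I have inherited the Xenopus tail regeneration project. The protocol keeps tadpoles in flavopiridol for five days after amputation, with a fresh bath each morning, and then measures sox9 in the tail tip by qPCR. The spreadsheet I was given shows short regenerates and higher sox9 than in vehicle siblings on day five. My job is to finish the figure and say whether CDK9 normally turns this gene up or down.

Above all, I need RNA and protein from the first few hours of exposure, to set beside day five. A fresh bath does not guarantee that the kinase stays inhibited. Phosphorylation of its target can return over days, and a transcript that first fell can end up above control. From the spreadsheet alone, I could call CDK9 a repressor of a gene it actually supports.

I will collect treated and vehicle tail tips at 2, 6, 24, 72 and 120 hours, and measure sox9 at each time. Protein must come from tail tips too, since whole tadpoles may behave differently.

Each blot needs phospho-Ser2 of RNA polymerase II, Cdk9 and a loading control. I will add total polymerase II if an antibody works in frog. Without it, I cannot tell less phosphorylation from less polymerase.

Next I will divide normalised phospho-Ser2 in treated tips by the value in same-age controls. A ratio that drops and then climbs towards one suggests adaptation. I will plot Cdk9 alongside it, but a rise is only a supporting clue, because it does not appear in every system.

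The direction of regulation comes from the earliest RNA taken while that ratio is clearly below one. Any later reversal is possible rebound, even if phosphorylation is still low. The short tails cannot vouch for continued inhibition, since early damage can persist.

Because flavopiridol hits other kinases, I will then check the direction by knocking down cdk9 and measuring the remaining protein. A large loss of mRNA can leave most of the protein, which would make unchanged sox9 uninformative.

The evidence for recovery is thin and comes from fish larvae, so my own series must establish the timing in frogs. Until then, the legend will say that sox9 rises after prolonged exposure, that activity may have recovered, and that the rise may be compensatory.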